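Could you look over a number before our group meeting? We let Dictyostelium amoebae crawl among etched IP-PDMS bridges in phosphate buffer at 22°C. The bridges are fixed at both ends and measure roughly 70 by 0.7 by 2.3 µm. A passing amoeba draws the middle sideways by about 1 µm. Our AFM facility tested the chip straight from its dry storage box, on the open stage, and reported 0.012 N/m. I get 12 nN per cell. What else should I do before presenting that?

Present about 2 nN instead, and mark it provisional. Your facility measured dry bridges, and simply submerging ones like yours can cut their stiffness to about a sixth. Working at 22°C does not spare you, because the liquid causes the drop and temperature adds little. The factor is known for only one geometry and process, so follow up with your own measurement.

1. Stand a chip with bridges near its edge at 90° in your buffer, so that the AFM pushes across their width.
2. Use a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m.
3. Press slowly on rigid substrate and then on a bridge's centre. Divide the first slope by the second to get S.
4. Compute k = k_c/[(S − 1)cos²θ], with θ the cantilever tilt. Confirm that the response is linear to 1 µm, then multiply k by the live displacement.

Please don't settle the matter with beam theory. Calculations that assume no built-in tension can come out three to eight times too soft even for wet bridges, so leave your buffer measurement unscaled.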